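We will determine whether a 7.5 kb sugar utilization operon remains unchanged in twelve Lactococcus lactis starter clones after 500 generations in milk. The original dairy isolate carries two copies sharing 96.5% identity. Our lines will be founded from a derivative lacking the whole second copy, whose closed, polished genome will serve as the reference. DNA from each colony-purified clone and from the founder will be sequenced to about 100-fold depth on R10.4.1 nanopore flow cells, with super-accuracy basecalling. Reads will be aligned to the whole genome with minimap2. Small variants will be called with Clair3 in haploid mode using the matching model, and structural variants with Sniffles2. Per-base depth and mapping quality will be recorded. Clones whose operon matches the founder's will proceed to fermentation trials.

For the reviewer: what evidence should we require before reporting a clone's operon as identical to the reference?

A second copy at 96.5% identity could complicate this analysis through gene conversion or occasional misplaced reads. However, that copy belongs to the original isolate. The founder lacks all of it, the evolved clones descend from that founder, and the reference is the founder's own closed genome. There is thus no second copy to donate sequence or contribute reads, and no mismatch in copy number between the starting strain and the reference.

Nanopore errors at homopolymers and methylated motifs are a more plausible concern, since depth does not remove systematic errors. But the founder is sequenced with the same chemistry and analysed in the same way, so such errors, along with any mistake left in the reference, should appear in it too. A clone could have changed its methylation by losing a plasmid that carries a restriction and modification system. I would expect that to alter the noise at a few sites, with little chance of hiding a real substitution. Colony purification makes haploid calling appropriate and removes the difficulty of finding minority alleles in an evolving population.

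Growth in milk could also select an insertion sequence, a deletion or an amplification of the operon. Long reads and Sniffles2 are well suited to the first two. An amplification could leave every base unchanged, but would raise the depth already being recorded. Those same records distinguish a position that matches the reference from one where nothing was called because reads were missing.

The planned evidence is therefore sufficient. Report an operon as identical when every position, including its promoter, is covered by confidently mapped reads at a depth in line with the surrounding sequence and the founder's profile, and neither Clair3 nor Sniffles2 supports a change. A call shared with the founder points to a reference or basecalling error and should not count as evolution. At about 100-fold depth I would be highly confident in that conclusion, with slightly less certainty about the exact length of any long homopolymer. I recommend proceeding as proposed.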